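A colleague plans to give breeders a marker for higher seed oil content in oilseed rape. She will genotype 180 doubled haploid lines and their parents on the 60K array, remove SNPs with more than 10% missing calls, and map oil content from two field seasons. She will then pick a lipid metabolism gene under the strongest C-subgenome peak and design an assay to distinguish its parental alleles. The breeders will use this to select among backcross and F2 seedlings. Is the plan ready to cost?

It needs a check that both parents have the gene. A duplicated A segment can replace its C homoeologue while a SNP assigned there still segregates 1:1 and maps the trait accurately. This is known from one A05-for-C05 replacement, and its frequency is unsettled. Her filter would discard the failed neighbouring markers that give it away.

She should search the unfiltered calls for adjacent SNPs failing together in one parent and about half the lines. If there is such a block, she should score it as present or absent in each line, ignoring any clean calls inside it, and compare oil content between the groups.

To confirm a replacement, she should map roughly tenfold long reads from that parent to the intact parent's assembly, excluding secondary alignments. Depth divided by the chromosome average should be about zero on C and two on its A counterpart. She can then sequence both junctions and base the breeders' assay on them.

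A junction assay may confuse heterozygotes with homozygotes, which matters in these seedlings. Budget for validation on known heterozygotes before release.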